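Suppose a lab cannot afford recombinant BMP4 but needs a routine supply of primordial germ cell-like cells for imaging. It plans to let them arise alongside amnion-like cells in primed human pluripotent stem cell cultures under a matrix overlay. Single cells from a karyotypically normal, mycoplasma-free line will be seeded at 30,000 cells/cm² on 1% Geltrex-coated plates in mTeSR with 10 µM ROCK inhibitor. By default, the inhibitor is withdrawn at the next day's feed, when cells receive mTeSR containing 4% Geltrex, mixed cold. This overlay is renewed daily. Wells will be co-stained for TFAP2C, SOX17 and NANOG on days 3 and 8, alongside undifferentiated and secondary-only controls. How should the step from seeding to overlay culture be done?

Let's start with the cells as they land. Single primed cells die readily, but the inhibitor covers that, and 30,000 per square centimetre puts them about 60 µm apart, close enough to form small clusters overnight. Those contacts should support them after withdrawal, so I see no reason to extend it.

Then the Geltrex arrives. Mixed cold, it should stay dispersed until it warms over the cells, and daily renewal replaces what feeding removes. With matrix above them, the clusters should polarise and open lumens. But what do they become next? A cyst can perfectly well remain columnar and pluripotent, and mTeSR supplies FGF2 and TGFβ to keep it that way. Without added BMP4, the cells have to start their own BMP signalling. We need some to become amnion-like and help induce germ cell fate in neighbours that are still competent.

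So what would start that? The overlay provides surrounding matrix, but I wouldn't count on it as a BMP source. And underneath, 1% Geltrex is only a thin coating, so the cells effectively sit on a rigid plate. That leaves the overlay as the main thing distinguishing this from maintenance culture, and we're withholding it for a day simply because that's when we feed. Would freshly attached cells answer it differently from overnight clusters? They have had less time to build junctions and polarity, so the mix of fates might well differ.

That's as far as thinking it through gets me. The direction and size of the effect are experimental findings, and the data are still thin: matrix added a couple of hours after plating tends to give mixed cysts with a few percent germ cell-like cells by day 3. Added the next day, it gives columnar or amniotic cysts with virtually none, and a softer base doesn't rescue them. Why the window closes hasn't been established.

So let's keep the 1% coat and the planned density, and gently apply cold-mixed 4% Geltrex in mTeSR about 2 hours after seeding. The cells are still mostly single then, so this first overlay needs the 10 µM ROCK inhibitor too. At 24 hours we switch to inhibitor-free overlay and renew it daily. Since this line is untested, I'd run a few next-day wells alongside the first batch and let the day 3 triple stain show the difference.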